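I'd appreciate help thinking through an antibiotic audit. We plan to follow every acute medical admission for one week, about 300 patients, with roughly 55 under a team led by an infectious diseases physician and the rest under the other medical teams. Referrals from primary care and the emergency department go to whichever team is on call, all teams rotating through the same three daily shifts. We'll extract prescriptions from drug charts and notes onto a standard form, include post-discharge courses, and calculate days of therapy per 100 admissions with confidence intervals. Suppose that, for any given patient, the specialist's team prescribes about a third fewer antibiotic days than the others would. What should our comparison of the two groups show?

The obvious expectation is that the specialist's team will record about two thirds as many days of therapy per 100 admissions. If the other teams used 300 days, for illustration, you would expect about 200.

Because patients are not randomised, differences in age, frailty or infection severity could in principle create or conceal that gap. For this to bias the comparison, something would have to steer particular patients towards particular teams, such as suspected infections being referred to the specialist, or one team always covering nights. Here, patients go to whoever is on call and all teams rotate through the same shifts, so allocation is largely independent of their condition. Including post-discharge courses also prevents earlier discharge from looking like lower prescribing.

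Chance differences remain, and these belong in your confidence intervals. Many patients receive no antibiotics and a few have long courses, so an average from 55 admissions will be imprecise. If the standard deviation is about one and a half times the mean, a rough 95% interval around a ratio of 0.67 would be 0.4 to 1.05. Calculate it from patient-level totals, for example by bootstrapping, since treatment days within a patient are not independent.

The straightforward reading holds. Your comparison should show roughly a third fewer antibiotic days under the specialist, as a fair estimate of the prescribing difference, although one week's data may not reach statistical significance.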